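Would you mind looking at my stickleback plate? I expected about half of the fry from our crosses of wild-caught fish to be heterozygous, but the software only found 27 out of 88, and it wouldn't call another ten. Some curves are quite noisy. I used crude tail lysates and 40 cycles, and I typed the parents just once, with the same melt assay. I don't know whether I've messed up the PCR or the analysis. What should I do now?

My first suspect is the crude lysate, since variable salt and DNA content give noisy melts. You may have done nothing wrong, but 27 hets in 78 calls is too low to dismiss. If the ten uncalled fish were hets, though, 37 of 88 would fit a half.

1. Reanalyse the existing run. Set aside wells with Cq above about 30 or weak fluorescence, reset the normalisation windows, and inspect derivative curves for the hets' early shoulder.

2. Count each family separately. Any cross with a heterozygous parent should give half hets, so a family with none suggests a mistyped parent.

3. Rerun the parents, uncalled fish and some clear ones in duplicate, with a blank. Spin the lysates and try 1:10 and 1:20 dilutions, making sure any proteinase K was heat inactivated. Cleaner curves implicate the lysate, in which case repeat the plate that way. Otherwise, purify the DNA.

4. Sequence the parents using primers outside the amplicon. Wild fish can carry variants under a primer, making hets look homozygous, and repeating the same assay won't reveal that. Move the primer if you find one.

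If the shortage survives all this, sequence a few apparently homozygous fry before considering real segregation distortion.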